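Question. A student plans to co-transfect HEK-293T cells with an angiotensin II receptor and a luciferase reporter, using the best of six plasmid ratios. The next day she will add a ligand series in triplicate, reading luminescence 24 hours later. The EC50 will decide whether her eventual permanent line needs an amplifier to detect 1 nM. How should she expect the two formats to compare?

Model answer. She is measuring cells that each receive an uncontrolled number of gene copies in order to predict cells that keep a settled number. When the dose of a circuit's parts varies widely, cells probably differ in background and inducibility, so their summed curve may describe the delivery more than the design.

Here the receptor plasmid is the part of most concern. For this sensor, the transient EC50 can be over a hundred times the stable one, although that size rests on a single system and is no conversion factor. She could therefore judge 1 nM out of reach and build a needless amplifier. Choosing among six ratios moves average expression but leaves the spread.

She should expect transient co-transfection to understate sensitivity, and should integrate at least the receptor before deciding. She can deliver it in a Sleeping Beauty transposon, select for about ten days, and transfect the reporter into the pool. She should then fit a curve from 1 pM to 10 µM and check for graded responses around 1 nM, above the vehicle mean plus three standard deviations. Amplification is justified only if stable cells fall short.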